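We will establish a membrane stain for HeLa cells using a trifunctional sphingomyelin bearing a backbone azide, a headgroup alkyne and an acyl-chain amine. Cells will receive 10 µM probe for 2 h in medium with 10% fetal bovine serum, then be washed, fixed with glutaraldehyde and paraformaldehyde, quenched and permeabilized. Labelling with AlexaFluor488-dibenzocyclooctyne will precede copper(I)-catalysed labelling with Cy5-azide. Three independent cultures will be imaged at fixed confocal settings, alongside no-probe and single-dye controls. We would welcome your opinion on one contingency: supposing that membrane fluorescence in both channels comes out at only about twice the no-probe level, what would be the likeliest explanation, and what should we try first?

A weak ratio in both channels points to something the two labels share, since they use different click reactions. Failed copper catalysis would spare the AlexaFluor488 signal, as would sphingomyelinase removal of the headgroup. The main candidates are therefore high background, loss of probe and poor delivery.

Glutaraldehyde autofluorescence and nonspecific cyclooctyne binding could substantially raise the green background. Both are much less relevant to Cy5-azide, however, and the samples are quenched, so they poorly explain equally weak contrast in the far red. Extraction during permeabilization would affect both channels, but the acyl-chain amine allows aldehydes to anchor the probe to neighbouring proteins. Some loss is likely, although near-complete loss should require inadequate fixation.

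Delivery is more vulnerable. Medium with 10% serum contains roughly 30–40 µM albumin, several times the probe concentration, together with lipoproteins that readily carry sphingomyelin. These form a large competing reservoir compared with the membranes of a cell monolayer. Roughly equimolar albumin can help deliver lipids, but excess albumin or serum holds them in solution and extracts exchangeable analogues from the cell surface. That could plausibly reduce incorporation severalfold, enough to turn a clear stain into a marginal one.

The likeliest explanation is thus that serum keeps much of the probe out of the cells. The first trial should be to rinse the cells and give the same 10 µM for 2 h in serum-free or 1% serum medium, alongside the 10% condition, with protein-free washes, matched no-probe controls and unchanged imaging settings. Both channels should brighten together. If they do not, comparing surface Cy5 labelling with and without permeabilization would test for extraction before any change to the click chemistry.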